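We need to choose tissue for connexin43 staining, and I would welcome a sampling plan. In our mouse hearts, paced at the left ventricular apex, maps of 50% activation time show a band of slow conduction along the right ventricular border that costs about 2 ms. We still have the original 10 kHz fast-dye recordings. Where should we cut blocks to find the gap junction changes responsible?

Reopen the recordings and examine the upstrokes in and beyond that band before cutting anything. You may have no slow tissue to find. The right ventricular wall is thin, and light that probably comes from the septum often adds a gradual second rise. This shifts the 50% point about 2 ms later and can draw a convincing band where the shape changes.

1. Label minimally filtered traces by shape, and overlay the two-phase sites on your map.
2. Rebuild the entire map from Savitzky–Golay derivative peaks, with the shortest window that reliably locates the initial fast rise.
3. Subtract the new map from the old and recalculate velocity across the band. Retiming roughly halves the error, so a fainter band may still be false.
4. In your next hearts, record unipolar electrograms on both sides of the band and compare their steepest downstrokes. This matters because the artifact's size is not well established.

If the electrodes confirm slowing, sample the band and its neighboring tissue. Otherwise, report both maps and do not target staining on this basis.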